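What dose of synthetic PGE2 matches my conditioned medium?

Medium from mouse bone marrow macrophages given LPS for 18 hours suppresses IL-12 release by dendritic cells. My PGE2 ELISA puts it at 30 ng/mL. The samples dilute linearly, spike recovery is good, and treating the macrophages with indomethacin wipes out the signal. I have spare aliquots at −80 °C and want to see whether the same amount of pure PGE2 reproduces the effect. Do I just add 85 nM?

Activated macrophages release a mixture of cyclooxygenase (COX) products, including PGD2 and thromboxane, and a PGE2 antibody may recognize several of them. That is the likely, though unproven, reason an ELISA can overstate PGE2, so 85 nM could be too much.

Your controls leave this possibility open. Related lipids can dilute linearly without disturbing spike recovery, and indomethacin suppresses them along with PGE2. Set the dose by liquid chromatography with tandem mass spectrometry (LC-MS/MS), at a core facility if needed.

1. Use cell-free supernatants that were snap-frozen at harvest, and reserve matching aliquots for ELISA.
2. Add 2.5 ng of deuterated PGE2-d4 to each 1 mL sample before extracting, so that it tracks losses.
3. Extract with acidified isopropanol and hexane, again with hexane, and finally with chloroform and methanol. Combine the organic layers, dry them, and dissolve the residue in 100 µL methanol.
4. Run on a C18 column in negative mode, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. Confirm with authentic standards that PGD2 elutes separately, because it shares the PGE2 transition.
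5. Keep peaks with a signal-to-noise ratio of at least five and at least seven points across them. Check medium blanks and known PGE2 spikes too.
6. Read nanograms from the PGE2/PGE2-d4 area ratio using a standard curve from the same run. Divide by the original volume in mL and multiply by 2.84 to get your dose in nM.

Not every lab finds a discrepancy, so calculate ELISA divided by LC-MS/MS for each pair. Values near one support your kit, though only for these cells and this treatment.

Without instrument access, report 30 ng/mL as immunoreactive prostaglandins and regard it as a probable ceiling. Titrate from 85 nM down to roughly 1 nM in threefold steps, and make no claim of a matched dose.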